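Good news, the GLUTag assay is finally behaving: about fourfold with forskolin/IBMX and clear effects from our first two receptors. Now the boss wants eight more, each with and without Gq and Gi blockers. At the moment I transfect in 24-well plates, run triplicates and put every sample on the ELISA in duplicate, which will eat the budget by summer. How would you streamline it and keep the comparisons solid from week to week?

I would move to 96-well plates, keep the triplicate wells and run each once on the ELISA, since culture wells usually vary more than ELISA duplicates. Keep standards and a pooled quality control in duplicate.

- Reverse transfect on Matrigel, starting with 40,000 cells and 100 ng DNA per well, and assay at 48 hours. First confirm that your two working receptors and fourfold window survive the move.
- Screen all eight with vehicle and one near-maximal agonist concentration, testing each agonist on empty vector too. Only responders go on to blockers, each with blocker-only controls.
- For Gq, start with 100 nM YM-254890 for 30 minutes, confirming that it blocks agonist-evoked calcium. Even this dose suppresses forskolin/IBMX-stimulated secretion, which can mimic or hide Gq dependence, so stimulate with 300 nM PMA instead. Check that YM spares PMA alone and that each receptor's effect still shows. If not, try 50 mM KCl.
- For Gi, use 100 ng/mL pertussis toxin overnight. Test suspected Gi receptors against submaximal forskolin, including in the screen, because inhibition is hard to see at basal.
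- Put basal, stimulus alone and one established receptor on every plate, keeping each receptor's comparisons together.

Run three or four independent transfections within a narrow passage range, using one ELISA lot. Plot responses relative to the plate's stimulus-only control with the matching blocker or vehicle, but analyse log concentrations with day as a block.

Freeze spare supernatant and assay the controls first, so a failed experiment costs only a few strips. If you have a compatible reader, HTRF is often cheaper still, once checked against your ELISA.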